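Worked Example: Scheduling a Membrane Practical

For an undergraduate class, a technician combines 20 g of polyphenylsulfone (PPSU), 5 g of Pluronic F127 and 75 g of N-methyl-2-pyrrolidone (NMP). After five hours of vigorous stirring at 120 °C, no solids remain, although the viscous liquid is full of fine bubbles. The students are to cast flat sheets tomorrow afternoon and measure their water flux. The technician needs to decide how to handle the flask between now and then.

Degas the solution, let it cool, and cast it in the ordinary way. About 12 hours at 60 °C in the closed flask will let the bubbles escape. In the morning, move it to the bench and allow it to reach 20–25 °C. Once it is there, check that it is clear and uniform. The students can then spread it on glass and immerse the films in water.

Some mixtures of these ingredients need more work. At 20 wt.% PPSU, the room-temperature miscibility limit for F127 is about 10 wt.%, and heating lowers it. Batches with 10–15 wt.% additive therefore stay cloudy through any warm hold. They are cleared by chilling to about −16 °C and returning only to room temperature, where they separate slowly enough to be cast.

The class recipe, however, has 5 g of F127 in 100 g of mixture, which is about half the limit. It is already single-phase at room temperature. Refrigeration would offer no benefit and would make it gel near 5 °C, so the usual schedule stands.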